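A plant geneticist would naturally expect the two ends of one transposon insertion to give similar read counts. I've been reading that they can differ enormously, probably because neighbouring sequence affects amplification and alignment. Insisting on both ends throws away real insertions.

Cloning springs a similar surprise. Synthetic DNA designs of equal length, mixed evenly, can end up very uneven among the bacterial colonies, and the reason is unresolved. The mechanisms may differ, but in both cases equal inputs give unequal counts.

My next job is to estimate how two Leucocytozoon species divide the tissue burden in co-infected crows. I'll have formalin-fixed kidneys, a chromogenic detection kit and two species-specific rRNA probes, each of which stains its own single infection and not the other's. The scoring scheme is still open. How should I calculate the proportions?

My two rRNA targets correspond to the junctions or designs, and stained parasites to the reads or colonies. If one target stains less readily, dividing by the summed counts would flatter the other species. Avian Plasmodium probes can clear the same controls and still overlook parasites in mixed infections. I don't know that mine will, but I have reason to look.

One difference matters. A given transposon insertion behaves fairly reproducibly, whereas the Plasmodium shortfall appears in only some specimens, so I can't trust a single correction factor.

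Every kidney will therefore get three consecutive hybridized sections, with a genus-wide probe on the middle one. I'll compare densities in matching regions, using duplicate genus sections to judge chance differences. If the species probes are keeping up, their sum should match the genus figure. If it is lower, I'll express each against the genus figure and record the balance as unassigned, without sharing it out.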